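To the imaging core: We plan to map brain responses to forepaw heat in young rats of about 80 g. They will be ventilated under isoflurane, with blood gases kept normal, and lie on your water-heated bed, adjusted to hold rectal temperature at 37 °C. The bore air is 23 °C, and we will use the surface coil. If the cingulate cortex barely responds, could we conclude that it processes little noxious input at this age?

Most people would first suspect carbon dioxide of blunting the signal, but your blood gas control covers that. My concern is that the animal loses heat nearly everywhere and receives it in one place. Whenever a small contact has to make up the losses of a large surface, it must run hotter than the interior, and a thermometer in the interior doesn't reveal by how much.

Here the belly must make up for everything exposed to the cool bore. If it gets hot enough to excite nociceptors, at around 40–42 °C, the forepaw stimulus will arrive on top of continuous noxious input. That may inhibit the response, and you could mistake the inhibition for immaturity.

In anesthetized mice, a conventional cradle can hold rectal temperature normal with the underside at 44–47 °C and the back near 35 °C. For your larger animals this is only a suspicion, and the effect on fMRI responses is untested, so please measure before drawing that conclusion. Calibrate thin fiber-optic probes inside the magnet. Once rectal temperature is stable in the bore, read the skin–bed interface over the pipes, at mid-trunk and at the front, without averaging. If any site exceeds about 39 °C, enclose the rat and warm the air to about core temperature, then confirm that the bed can run cooler.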